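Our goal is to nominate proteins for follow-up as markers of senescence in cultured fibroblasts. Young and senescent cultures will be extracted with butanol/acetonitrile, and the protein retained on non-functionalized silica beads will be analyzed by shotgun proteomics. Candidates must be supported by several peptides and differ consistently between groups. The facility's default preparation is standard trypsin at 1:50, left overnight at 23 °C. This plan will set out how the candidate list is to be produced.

The combination of solvent-aggregated cell protein, bare silica and a room-temperature digest needs attention. In this preparation, rapid trypsin digestion identifies about 25–30% more proteins than the facility's default. A protein that goes unidentified cannot become a candidate, and lower coverage makes our peptide requirement harder to meet.

All cultures will receive the rapid protocol in full, because the feature responsible for its advantage is unknown. Per 100 µg of protein, beads will be suspended in 100 µL of supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Heat-stable trypsin at 1:25 will act for one hour at 60 °C, with shaking at 1,000 rpm. Supernatants will receive 50 µL of 2.5% trifluoroacetic acid and be desalted.

Quality review will rest on identified proteins, identified peptides and sequence coverage. More missed cleavages are expected and will be reported as secondary. Since the gain is documented for only one cell line, spare replicates digested both ways at equal input will show its size in fibroblasts. Candidates will be nominated from the rapid digests.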